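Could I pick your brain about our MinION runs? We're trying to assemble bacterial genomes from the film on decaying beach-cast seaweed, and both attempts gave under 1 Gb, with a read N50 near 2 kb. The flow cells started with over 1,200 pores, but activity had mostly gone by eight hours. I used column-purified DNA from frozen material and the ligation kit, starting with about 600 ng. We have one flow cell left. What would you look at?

I'd suspect seaweed polysaccharides and polyphenols blocking pores, compounded by fragmented DNA.

1. Check MinKNOW's pore activity. Accumulating unavailable pores suggests blocking, while many open, idle pores suggest underloading.
2. Wash the film off fresh seaweed, since swabbing can rupture algal cells. Try shaking in PBS with a detergent and enzyme biofilm remover, piloting it first because yield and fragment length may be poor. Clear debris at 300 × g, pellet bacteria from the supernatant at 10,000 × g, and use lysozyme and proteinase K followed by high-salt CTAB and chloroform. Aim for A260/230 near 2.0.
3. Check fragment sizes, and deplete short fragments only if plenty exceeds 10 kb.
4. Start with 1 µg measured by Qubit, use Long Fragment Buffer, and reserve library for a nuclease wash and reload when activity falls.

Try washing an old flow cell and testing the new library there before committing your last one. If the DNA stays dirty, PCR barcoding usually rescues yield, while persistently short DNA is better sent for Illumina sequencing.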